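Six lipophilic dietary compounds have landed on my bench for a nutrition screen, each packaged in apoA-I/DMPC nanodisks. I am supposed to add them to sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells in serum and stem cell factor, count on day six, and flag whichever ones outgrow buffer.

I must add empty disks, matched for lipids, apoA-I dose, detergent and feeding. Disks alone can raise total and LSK numbers without detectable β-catenin stabilization, so all six compounds could look like hits. HDL's suppression of progenitors in vivo or under LDL stimulation does not predict these wells.

For total cells and LSK number (viable count times LSK fraction), I will score compounds as loaded/empty, paired by experiment. Since evidence for the carrier effect is slim, empty/buffer will show me its size and direction here.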